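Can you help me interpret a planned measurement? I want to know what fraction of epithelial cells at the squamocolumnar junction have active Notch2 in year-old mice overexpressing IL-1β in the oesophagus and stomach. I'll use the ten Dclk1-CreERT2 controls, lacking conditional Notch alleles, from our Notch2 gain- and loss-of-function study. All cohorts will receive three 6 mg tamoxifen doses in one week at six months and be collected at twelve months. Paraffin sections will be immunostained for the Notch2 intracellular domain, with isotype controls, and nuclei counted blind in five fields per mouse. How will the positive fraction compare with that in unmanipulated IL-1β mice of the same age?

Notch2 activation releases its intracellular domain, which enters the nucleus and is then rapidly degraded. Nuclear staining therefore gives a snapshot of signalling around the time of collection. An antibody to this domain may also recognize uncleaved receptor at the membrane, which is why counting nuclei is the appropriate readout. CreERT2, meanwhile, stays largely cytoplasmic until tamoxifen is given, and without conditional Notch alleles it has no Notch target to recombine.

The main difference from unmanipulated mice is thus the tamoxifen itself. A 6 mg dose is roughly 200 mg/kg, enough to cause parietal cell loss, increased proliferation and metaplastic change in the stomach. That would matter if you collected tissue within days or a couple of weeks. However, the injury normally resolves within several weeks, and your mice will have about six months to recover, during which the drug clears and the proliferating epithelium renews many times. To alter your measurement, that single week would have to leave a lasting change large enough to stand out against a year of continuous IL-1β-driven inflammation. That is unlikely. Any transient stress from Cre activity would be equally remote and confined to the small Dclk1-expressing population.

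I would expect the positive fraction to be about the same as in unmanipulated twelve-month-old IL-1β mice, within ordinary variation between animals. In both, it will reflect endogenous Notch2 activity in the inflamed, metaplastic junction. The actual percentage has to come from your counts, since it depends on lesion extent and staining threshold.

Calculate positive epithelial nuclei over total epithelial nuclei across the five fields for each mouse, then report the mean and confidence interval with ten mice as the sample size. These controls are a reasonable basis for the estimate you want.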